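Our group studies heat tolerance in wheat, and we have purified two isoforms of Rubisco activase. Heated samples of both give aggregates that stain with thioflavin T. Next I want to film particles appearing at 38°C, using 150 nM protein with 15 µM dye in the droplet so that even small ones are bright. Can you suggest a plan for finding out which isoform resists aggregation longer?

Adding plenty of dye is the usual way to make small particles visible, but dye present during assembly may keep them from forming. You would have a 100-fold excess, and 10 µM already inhibits dilute p53 aggregation. An isoform could therefore seem heat tolerant simply because it is more sensitive to thioflavin T.

Try 1 µM instead. That figure is borrowed from p53 and is not a proven safe level for activase, so test each isoform. Heat parallel samples containing 0, 0.5, 1, 5 and 10 µM dye, then adjust them all to 10 µM immediately before imaging. With staining equalized, compare the number, size and intensity of the particles. Adopt the lowest concentration that supports filming and leaves both isoforms indistinguishable from their dye-free controls.

If spots are dim, average roughly fifty 50 ms frames and bandpass filter before considering more dye. Follow fixed fields in 30 µL droplets on glass, away from the walls of a sealed, humid chamber. Let a pilot lasting up to three days set the recording length.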